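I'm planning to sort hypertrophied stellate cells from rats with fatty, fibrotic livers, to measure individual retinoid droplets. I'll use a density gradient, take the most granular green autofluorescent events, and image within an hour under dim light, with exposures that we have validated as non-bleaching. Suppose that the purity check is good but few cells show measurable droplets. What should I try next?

Retinoid bleaching is the obvious worry, but your dim light and validated exposures make it unlikely. I would look at your decision to keep only the top of a distribution. An indirect signal can be strongest in spoiled specimens, and as long as they keep their label, a purity check counts them as successes.

Here granularity is standing in for droplet content. In mice with this kind of liver disease, the green stellate cells with the highest side scatter mostly leave the sorter opaque and without separate droplets, possibly because sorting damages them. I can only suspect the same in rats, but if it holds, tightening your gate upwards would lose still more usable cells, and you might decide that rat cells have few droplets.

Try the medium band next, with a ceiling on side scatter, as is needed in mice. Display scatter linearly, from the 561 nm laser if you have one, and test-sort the medium and high parts of the green-bright cloud. Score 100–200 cells from each by phase contrast and fluorescence. If rats behave alike, the medium tube should hold more cells with fluorescence confined to droplets. Set the ceiling where opaque cells start to dominate, and plan provisionally on the mouse yield of about half intact.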